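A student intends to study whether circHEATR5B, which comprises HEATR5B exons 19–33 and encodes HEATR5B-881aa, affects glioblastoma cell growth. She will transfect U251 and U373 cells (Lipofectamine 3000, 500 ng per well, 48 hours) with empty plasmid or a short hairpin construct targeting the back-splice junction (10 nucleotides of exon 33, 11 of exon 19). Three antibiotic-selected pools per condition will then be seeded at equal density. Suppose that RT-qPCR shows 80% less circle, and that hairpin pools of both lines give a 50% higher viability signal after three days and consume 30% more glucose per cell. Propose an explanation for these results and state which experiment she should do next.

The results suggest that circHEATR5B normally restrains growth and glucose use in these glioblastoma cells, possibly because HEATR5B-881aa limits aerobic glycolysis. She should next perform a rescue experiment that separates the action of this protein from that of the RNA circle.

Removing most of the circle raises the viability signal in two lines and across independent pools, which makes a clonal peculiarity unlikely. Glucose consumption is expressed per cell, so its rise is not simply a consequence of having more cells. Greater glycolytic flux would supply ATP and biosynthetic precursors for faster growth.

Could the hairpin also be silencing linear HEATR5B mRNA, which contains the same exons? Efficient cleavage by Argonaute 2 requires extensive continuous pairing, running through and beyond the centre of the guide. The full 21-nucleotide target exists only where exon 33 joins back to exon 19. In the linear message, its halves lie far apart and offer just 10 or 11 matching nucleotides each, too few for efficient cleavage. Loss of full-length HEATR5B is therefore an unlikely explanation.

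The knockdown does, however, remove the circle and its protein together. To distinguish them, she should give the knockdown pools either empty vector, a hairpin-resistant circle that preserves the encoded protein, the same circle with its start codon mutated, or a hairpin-resistant linear construct encoding HEATR5B-881aa. After confirming comparable expression, she should measure growth, glucose consumption and lactate production.

If both circles restore control values but the linear construct does not, the RNA itself is responsible. If the intact circle and the linear construct restore them while the start-codon mutant fails, circHEATR5B acts through HEATR5B-881aa.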